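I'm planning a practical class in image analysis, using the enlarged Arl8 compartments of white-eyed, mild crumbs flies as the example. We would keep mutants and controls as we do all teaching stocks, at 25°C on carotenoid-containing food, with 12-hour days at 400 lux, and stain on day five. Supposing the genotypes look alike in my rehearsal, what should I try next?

Your example is a response that has to be provoked, and routine housing provides little provocation. Cells with a limited capacity can look healthy as long as little is asked of them. This enlargement needs light, probably because rhodopsin turnover keeps the lysosomes busy. The threshold is unknown, but 400 lux may fall well short, and you could end up discarding a good stock or antibody.

Try brighter days first, ideally in the rehearsal itself. Give both genotypes five days of 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of darkness. This mutant's retina withstands that for ten days. Keep the nights, because constant bright light makes controls form clusters and spoils the contrast. Before preparing the class slides, look for orderly Arl8 rows in controls and intact, phalloidin-stained rhabdomeres in mutants.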